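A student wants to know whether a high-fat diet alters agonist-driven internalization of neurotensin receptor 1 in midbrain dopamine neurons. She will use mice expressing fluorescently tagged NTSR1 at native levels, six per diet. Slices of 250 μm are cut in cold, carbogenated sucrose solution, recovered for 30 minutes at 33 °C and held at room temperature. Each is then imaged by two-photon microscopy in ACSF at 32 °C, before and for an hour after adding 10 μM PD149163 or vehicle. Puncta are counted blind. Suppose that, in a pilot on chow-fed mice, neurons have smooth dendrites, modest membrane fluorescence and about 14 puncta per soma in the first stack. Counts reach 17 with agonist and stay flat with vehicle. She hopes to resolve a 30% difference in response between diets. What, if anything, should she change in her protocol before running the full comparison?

The pilot response is only three puncta per soma, so a 30% difference between diets amounts to about one punctum. With six mice per group, she could reliably detect that only if the standard deviation of the response between mice were around half a punctum. That seems optimistic when vesicles merge and drift out of focus.

The more revealing observation is that 14 of the final 17 puncta are there before she adds agonist. Together with the modest membrane signal, this suggests that much of the receptor is already inside the cell. Why might that be? Smooth dendrites argue against badly injured neurons, and flat vehicle counts argue against imaging itself creating puncta. Too little agonist is also an unlikely explanation for the small rise, since 10 μM should be far above what binding requires, and an hour is ample for reaching cells in a 250 μm slice.

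The vehicle control, however, says nothing about events before the first stack. Cutting depolarizes terminals, and the midbrain is rich in terminals containing neurotensin. Nanomolar peptide can activate NTSR1, and internalization takes only minutes in warm tissue, so 30 minutes at 33 °C could use up much of the response. Because this receptor returns to the surface poorly, holding the slices may not restore it. If diet alters neurotensin stores, she could even mistake a difference in release during preparation for a difference in receptor behavior.

This explanation is plausible but unproven. The puncta could also be a normal intracellular pool, or fluorescent material lingering in lysosomes. Blocking the receptor during preparation helps separate these possibilities, because it should prevent new internalization while leaving older puncta alone.

She should therefore repeat the small pilot with a reversible NTSR1 antagonist, such as SR48692, in the cutting and recovery solutions, alongside untreated preparations. She should wash it out for a fixed period before imaging, since residual antagonist could blunt the response. If starting counts fall, membranes brighten and the agonist response grows, she can run both diets that way. Otherwise, six mice per diet are unlikely to resolve the difference by counting puncta.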